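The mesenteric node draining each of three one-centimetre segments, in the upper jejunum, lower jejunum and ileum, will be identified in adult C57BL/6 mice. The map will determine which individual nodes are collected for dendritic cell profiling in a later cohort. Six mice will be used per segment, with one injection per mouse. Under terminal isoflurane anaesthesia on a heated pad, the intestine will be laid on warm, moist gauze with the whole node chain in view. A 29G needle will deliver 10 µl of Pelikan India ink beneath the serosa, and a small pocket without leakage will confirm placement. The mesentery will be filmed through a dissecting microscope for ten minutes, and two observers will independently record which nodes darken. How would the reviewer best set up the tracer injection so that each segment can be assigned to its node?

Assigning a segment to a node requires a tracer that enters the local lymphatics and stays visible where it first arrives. Black inks look interchangeable for this purpose, but experimental testing in the mouse gut wall indicates otherwise. Pelikan India ink is liable to remain in its pocket without darkening any node, while Chinese calligraphy ink gives a similarly local deposit and drains within seconds. This is an empirical, qualitative distinction with no established cause, and it may not extend to every brand.

The warm preparation, ten-minute film and two observers cannot compensate for a tracer that does not move, and the resulting blanks might be blamed on technique or anatomy. Substituting 2% Evans or Chicago blue would produce colour, but usually over too broad a territory to resolve one-centimetre segments.

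The injection should therefore use 10 µl of black Chinese calligraphy ink, for which AMI is a known working brand. No best dilution is established, so it should be used as supplied, with the 29G needle inserted horizontally and recording started beforehand. An ileal pilot should show a compact pocket and a black lymphatic leading to a node within a minute. Once it does, the three groups can proceed, but if good pockets yield no drainage, the ink should be changed before more mice are used.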